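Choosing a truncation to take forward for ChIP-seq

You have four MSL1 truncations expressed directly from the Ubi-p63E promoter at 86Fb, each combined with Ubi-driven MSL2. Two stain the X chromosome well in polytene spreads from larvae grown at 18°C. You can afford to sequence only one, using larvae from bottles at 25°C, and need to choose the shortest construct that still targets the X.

Confirm targeting at 25°C before choosing. Unlike GAL4/UAS, Ubi-p63E transgenes can give more protein at 18°C, so a weak truncation may stain well only because it is plentiful. Blot salivary glands from each candidate at both temperatures, matching sex and stage. Probe for MSL1 and MSL2, normalize to a loading control, and compare against twofold dilutions. Then choose the shortest construct that marks the X in spreads from 25°C larvae. Evidence for the increase is limited to one MSL1/MSL2 genotype at 86Fb, so let your blot establish its size.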